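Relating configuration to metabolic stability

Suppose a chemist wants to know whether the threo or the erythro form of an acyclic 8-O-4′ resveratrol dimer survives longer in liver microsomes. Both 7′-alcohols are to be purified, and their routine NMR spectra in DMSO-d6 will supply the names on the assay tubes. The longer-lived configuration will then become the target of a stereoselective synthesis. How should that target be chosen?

The customary first step is to call the isomer with the larger H-7′/H-8′ coupling threo, but in DMSO-d6 both of these alcohols give practically the same value, about 6–7 Hz. A flawless assay with exchanged labels would direct the synthesis at the wrong compound. The solvent may permit freer rotation that averages the couplings, or it may disrupt an internal hydrogen bond, and neither account has the stronger claim.

The names should come from carbon spectra acquired in DMSO-d6 with identical conditions and referencing. Identify C-7′ and C-8′ by HSQC and HMBC, remembering that C-7′ is the more upfield of the two in alcohols. Between isomers, expect roughly 0.5 ppm at C-7′ and up to 1 ppm at C-8′. Literature precedent assigns threo to the compound in which both lie further downfield.

Next, measure each H-8′ doublet in acetone-d6, where threo gives about 7 Hz and erythro about 6 Hz. If this fails to support the carbon result, seek a standard or crystal structure first. If it agrees, label the tubes and make the longer-lived isomer the synthetic target.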